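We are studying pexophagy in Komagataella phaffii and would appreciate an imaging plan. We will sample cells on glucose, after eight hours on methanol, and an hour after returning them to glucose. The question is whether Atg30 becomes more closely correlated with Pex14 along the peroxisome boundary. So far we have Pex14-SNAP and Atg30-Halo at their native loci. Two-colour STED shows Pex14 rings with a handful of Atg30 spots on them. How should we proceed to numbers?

Reassign the tags first: make Pex14-Halo for STED and Atg30-GFP for confocal imaging. Halo generally labels more densely than SNAP, and it belongs on the protein that defines your contour. Stain with a permeable dye such as silicon rhodamine.

Your spots show where Atg30 is, but probably cannot support a correlation. Only some molecules carry dye, and each STED spot contains few molecules and photons, so the peaks and gaps largely reflect luck. Observed r is approximately true r × √(q1 × q2), with each q being the share of a profile's variance that is real. If Atg30 becomes more abundant on methanol, r could climb without any change in arrangement.

Next, pilot the condition with the least Atg30, probably the initial glucose culture. The case for confocal GFP comes from how the signals look, without a measured bias, so check that yours gives reproducible profiles. Keep the Atg30-Halo strain to confirm location by STED. Return to dual STED for correlation only if both proteins prove adequately labelled and reproducible. Remember that an unlabelled molecule is absent from every frame, so repeats test photon noise alone.

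For the experiment, acquire GFP before or interleaved with STED and verify channel registration. Trace each peroxisome in the Pex14 image, read both intensities along the trace, and compute Pearson's r. Plot all the values alongside Atg30 brightness. For a chance baseline, shift one profile around the ring by varying amounts and recalculate.

Also compare mean Atg30 intensity on exposed membrane with that at contacts between peroxisomes. A single coefficient conceals such movement, and two unresolved membranes can raise it. Keep growth times consistent and compare organelles of similar size, because single peroxisomes become clusters on methanol.

Your conclusions will hold at confocal resolution. Do not read near-zero r as independence in faint peroxisomes or those below about 250 nm.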